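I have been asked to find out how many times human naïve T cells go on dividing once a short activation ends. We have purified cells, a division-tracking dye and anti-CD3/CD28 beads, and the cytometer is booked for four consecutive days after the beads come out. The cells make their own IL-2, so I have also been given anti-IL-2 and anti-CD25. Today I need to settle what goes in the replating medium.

My answer will come from the late plateau, and with antibodies alone most cells could be dead by then. So I'll put IL-2 in alongside the blockers: 31.6 U/mL, with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. That is roughly triple what the antibodies can neutralize, yet with CD25 blocked it should keep naïve cells alive without prolonging division. The recipe comes from one laboratory, so I'll run antibodies-only wells too. Mean division numbers should agree while both conditions have enough cells. If the supplemented cells divide further, I'll reduce the IL-2.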